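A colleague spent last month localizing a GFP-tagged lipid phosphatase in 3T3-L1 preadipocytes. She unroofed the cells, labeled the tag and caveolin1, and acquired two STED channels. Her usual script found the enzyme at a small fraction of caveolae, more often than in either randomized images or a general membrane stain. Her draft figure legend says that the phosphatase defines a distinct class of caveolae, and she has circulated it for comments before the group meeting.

The legend goes beyond the evidence. Clathrin-coated structures are common neighbors of caveolae, and an enzyme at their edges would produce the same images. Randomization breaks up those neighbors, while a general stain has no preference for them, so both controls could be passed. The percentage cannot decide either, since a clathrin protein and a subset-specific caveolar protein can each cover about a fifth of caveolae.

The essential revision is to add clathrin to the same sample and judge caveolae one at a time.

She should unroof as before, delivering 2% paraformaldehyde through a 19-gauge needle onto cells in 70 mM KCl, 30 mM HEPES (pH 7.4), 5 mM MgCl2, and 3 mM EGTA, then postfixing in 4% paraformaldehyde. The phosphatase gets an Atto647N anti-GFP nanobody and caveolin1 gets a rabbit antibody with Alexa594, both depleted at 775 nm. Clathrin heavy chain gets a mouse antibody with Alexa488, depleted at 592 nm. Parallel coverslips with cavin1 or dynamin2 in place of the enzyme will show how caveolar and clathrin-associated proteins, respectively, score on her microscope.

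A caveola counts as occupied when enzyme signal exceeds background within about 75 nm of its center. Clathrin structures need scoring too, rims included. The decisive comparison is occupancy near clathrin against occupancy farther away, initially split at 100–150 nm from its edge. Because this split rests on reasoning alone, she should show several cutoffs. She should also compare radial profiles of enzyme and caveolin1 from about 100 aligned caveolae, keeping individual examples that the average might dilute.

A caveolar assignment stands if the enzyme follows caveolae, stays on those distant from clathrin, and outscores chance and dynamin2. Endogenous staining should confirm it. If overlap occurs only beside clathrin, the claim should await correlation with platinum replica electron microscopy. Finding nothing on fixed bottom membranes would not exclude fleeting or loose binding.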